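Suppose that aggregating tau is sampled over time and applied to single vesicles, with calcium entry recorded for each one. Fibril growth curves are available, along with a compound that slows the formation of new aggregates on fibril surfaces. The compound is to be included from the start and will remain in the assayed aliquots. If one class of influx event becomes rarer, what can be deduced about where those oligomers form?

At low vesicle occupancy, the background-corrected event count for a class is roughly S = kNa. Here N is oligomer abundance, a is the fraction that is active, and k is a detection constant. Therefore:

S(treated)/S(control) = [N(treated)/N(control)] × [a(treated)/a(control)].

Reading the left side as reduced formation assumes that the last ratio is one. That fails for recombinant Aβ42 in vesicle influx assays, where the secondary-nucleation inhibitor BRICHOS R221E suppresses the strongest oligomers' activity after they form. Tau need not behave that way, but if it does, inactivation would be mistaken for blocked production.

To separate the terms, start with equal N. Halve an untreated midpoint sample, add working-dose compound or buffer, and incubate briefly so that little new material forms. Measure each class, with compound alone as background.

A signal ratio near one favours reduced formation, which you should confirm by seeding. A lower ratio reveals action after formation, so independent evidence is needed. Fit event and fibril time courses across concentrations, allowing fibril-independent formation. Compare seeded with unseeded reactions, and repeat with an unrelated inhibitor of the same step. Assign the route only if all three coincide.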